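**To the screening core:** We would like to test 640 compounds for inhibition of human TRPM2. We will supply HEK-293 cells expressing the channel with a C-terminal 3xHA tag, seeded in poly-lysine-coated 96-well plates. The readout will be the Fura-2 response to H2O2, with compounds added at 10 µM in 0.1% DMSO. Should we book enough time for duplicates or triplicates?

**Reply:** Replication depends on your signal window, and yours rests on a fusion behaving like the unmodified protein. Appended sequences can make or break molecular contacts enough to reverse a result. For example, an inactive form of the enzyme Parkin barely gathers on damaged mitochondria, but does so when fused to a self-pairing tag, probably because each docked molecule brings a partner.

Your tag pushes the other way. Triple HA at the C-terminus nearly erases human TRPM2's H2O2 response and sharply lowers ADP-ribose currents, probably by upsetting the NUDT9H gating domain, although the channel reaches the surface. Vehicle wells would already look inhibited, and even triplicates would miss real hits.

Please put a stop codon directly after the first HA copy, which brings back most of the function. Then send one pilot plate of single-HA, untagged and mock-transfected cells. We will challenge them with 10 mM H2O2, check that the tagged response approaches the untagged one, and choose the replicate number from its separation from mock.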